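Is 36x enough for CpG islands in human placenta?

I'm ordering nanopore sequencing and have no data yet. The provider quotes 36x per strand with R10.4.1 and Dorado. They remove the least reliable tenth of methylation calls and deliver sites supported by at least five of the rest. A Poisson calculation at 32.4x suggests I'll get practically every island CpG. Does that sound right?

Budget for about 10% of island CpGs going missing, beyond the usual low-coverage gaps. Multiplying 36 by 0.9 assumes that each site gives up a similar share of its calls. In practice, some lose nearly all of them, especially in islands, promoters and GC-rich sequence. Buying more depth may do little for those positions. They also appear to be largely unmethylated, which could make the delivered islands look more methylated than they are.

The 10% is a provisional figure that may not carry over to other caller versions, so ask for one placenta to be run first. Request each site's call count before filtering (N) and after (V), with a fixed genome-wide cutoff and your intended strand handling.

For islands, compute count(N ≥ 5 and V < 5) divided by the total number of island sites, and tally N < 5 separately. Do likewise for promoter classes and GC bins. Plan your power around the V values you actually get. If matching bisulfite data exist, look up the missing sites there to learn their methylation state.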